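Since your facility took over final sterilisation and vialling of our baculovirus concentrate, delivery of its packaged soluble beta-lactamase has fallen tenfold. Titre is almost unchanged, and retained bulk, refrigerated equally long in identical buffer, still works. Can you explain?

The likeliest cause is our sterilisation step, assuming your lot was sterile filtered, which we need to confirm from the batch record. Filtering concentrated baculovirus can severely reduce soluble protein delivery while barely affecting titre, which does not measure enzyme content. Your retained bulk rules out buffer and storage time. The mechanism is less certain, and the possibilities, in order, are these:

1. Filtration damaged envelopes and released soluble enzyme while sparing most infectivity. We cannot assume that lower pressure, larger pores or a low-binding membrane would prevent this.
2. The filter retained enzyme-rich vesicles or aggregates while passing single virions. This would probably require omitting filtration.
3. Pumping or foaming during filling caused leakage, which gentle manual dispensing should prevent.

Please send us some retained bulk so we can compare delivery untreated, filtered only, vialled only and fully processed, at equal, non-saturating doses. We would also pellet each sample and assay both fractions with nitrocefin, with and without detergent. Activity moving into the supernatant indicates leakage, whereas a fall in total activity suggests retention.

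Meanwhile, use the bulk, unfiltered, for your experiments. For the next lot, we suggest passing the dilute supernatant through 0.45 µm PVDF, then concentrating and vialling aseptically without final filtration, if your specification permits. This does not guarantee sterility, so we would test both sterility and delivery before release.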